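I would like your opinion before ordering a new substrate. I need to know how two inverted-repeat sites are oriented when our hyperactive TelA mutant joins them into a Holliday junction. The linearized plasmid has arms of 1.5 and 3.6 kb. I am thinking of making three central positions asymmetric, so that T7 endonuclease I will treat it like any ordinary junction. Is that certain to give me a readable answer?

No. With the symmetric site, the nuclease can release mainly single arms, which say nothing about orientation, and your change does not reliably stop that. One asymmetric position leaves the products essentially unchanged. With three, the same site can yield clear two-arm products or mostly single arms. The reason is unknown, though the mutant or digest conditions may matter.

If you order it, compare it with the symmetric site using your mutant and identical digests. Gel-purify both junctions, use 3, 0.3 and 0.03 units at 30 °C, and withdraw samples at roughly 0.5, 2 and 10 minutes. Look for single arms at 1.5 and 3.6 kb and paired arms at 3.0, 5.1 and 7.2 kb. Include undigested junction and nuclease-treated linear substrate, and rule out ordinary telomere resolution.

Should paired arms appear first, try gentler digestion. Distinct 3.0 and 7.2 kb bands with clean controls mean that like arms were joined. Should single arms dominate with clean controls while junction remains, accept them as junction products and switch to another way of determining orientation.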